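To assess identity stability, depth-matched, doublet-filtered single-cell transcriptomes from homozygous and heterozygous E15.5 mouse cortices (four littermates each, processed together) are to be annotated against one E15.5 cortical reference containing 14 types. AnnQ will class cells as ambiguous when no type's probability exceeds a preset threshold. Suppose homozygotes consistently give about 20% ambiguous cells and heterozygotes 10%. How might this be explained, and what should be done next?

An ambiguous call means that a transcriptome fits no single reference type confidently. Depth matching, doublet filtering and joint processing remove the main technical reasons for that to differ between genotypes, and consistency across littermates argues against one poor sample.

A sparsely sampled reference could leave normal cells poorly matched. However, both genotypes face the same age-matched reference and threshold, so its gaps should raise ambiguity in both, and they probably contribute to the 10% baseline. To produce another ten percentage points, homozygotes would need many more cells in the poorly covered states, which would itself be a biological difference. Reference sparsity alone is therefore an unlikely explanation.

The related question is whether the excess reflects abnormal identities or more cells in normal transitions, since E15.5 cortex contains a continuum from radial glia through intermediate progenitors to neurons. As a rough illustration, if transitional cells made up a fifth of heterozygous cells and supplied all their ambiguous calls, that population would have to double to explain the result. Such a shift is possible, but it would be conspicuous in the existing data.

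The best reading is that homozygotes have a real excess of cells with poorly resolved identity, consistent with reduced identity stability, although one time point cannot show that individual cells switch fate. The next step is to identify which types compete for each ambiguous cell and to compare ambiguity per embryo within matched lineages and pseudotime positions. Accumulation between consecutive stages would favour delayed differentiation, whereas excess ambiguity at matched stages, with normally exclusive programmes expressed together, would favour mixed identity. After checking that stress genes do not dominate these cells, the implicated marker pairs should be confirmed in sections by multiplex in situ hybridisation or immunostaining, followed by birthdating or lineage tracing to test for fate change.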